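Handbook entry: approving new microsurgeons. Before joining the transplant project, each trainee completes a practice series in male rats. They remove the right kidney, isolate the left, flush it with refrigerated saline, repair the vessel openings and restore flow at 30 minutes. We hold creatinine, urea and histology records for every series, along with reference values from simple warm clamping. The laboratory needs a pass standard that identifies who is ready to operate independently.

Do not require saline-flushed kidneys to match the warm clamp reference. That seems fair if cooling is assumed to protect, but the saline itself can make a competent surgeon fail.

1. Use histidine-tryptophan-ketoglutarate (HTK) preservation solution at 4 °C for assessments. This change matters most. Thirty minutes warm and blood-filled is mild, whereas cold saline can raise the creatinine peak and leave necrosis through day 5. Saline is about as harmful at 15 °C, while HTK causes less injury, especially at 4 °C.
2. Have an experienced surgeon verify this here. Support comes from limited work in male rats without transplantation, and findings elsewhere are mixed. Compare both fluids at 4 and 15 °C under identical surgery to separate fluid from temperature.
3. Add shams, clamp-only rats and rats with vessel incision and repair but no flush. The last group shows what the repair contributes. Keep ischemia at 30 minutes in every ischemic group.
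4. Size the comparison from a pilot. With day 1 creatinine difference d and standard deviation s, about 16(s/d)² + 1 rats per group gives 80% power at two-sided α = 0.05. Add animals for losses and tissue collection.
5. Measure creatinine and urea at baseline and on days 1, 3 and 5. Score necrosis blind on those postoperative days. Histology separates best on days 3–5, when unflushed kidneys are healing.
6. Confirm that shams remain normal and clamp-only rats improve by day 3. Otherwise, the basic procedure needs attention before it can support a standard.
7. Set the pass range from the experienced surgeon's 4 °C HTK results. HTK has not been shown to beat no flush, so clamp values remain an unsuitable target.
8. Reassess anyone who failed using saline, because those records cannot distinguish poor technique from fluid injury.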